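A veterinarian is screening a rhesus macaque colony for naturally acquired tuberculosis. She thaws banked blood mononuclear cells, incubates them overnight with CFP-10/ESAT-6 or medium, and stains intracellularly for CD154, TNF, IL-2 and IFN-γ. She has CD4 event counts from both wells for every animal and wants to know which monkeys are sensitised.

**Why might net CD154 mislead her?**

Noise from high background and non-specific activation survive subtraction, so many unsensitised animals could score positive.

**How should she identify responders?**

She should count cells making any of the three cytokines and compare wells by one-sided Fisher's test, requiring both Benjamini–Hochberg-adjusted p ≤ 0.01 and at least three times background.

**Must CD154 behave this way in macaques?**

No. The evidence is human, sparse and mixed across labs. She should check both readouts in animals of known infection status.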